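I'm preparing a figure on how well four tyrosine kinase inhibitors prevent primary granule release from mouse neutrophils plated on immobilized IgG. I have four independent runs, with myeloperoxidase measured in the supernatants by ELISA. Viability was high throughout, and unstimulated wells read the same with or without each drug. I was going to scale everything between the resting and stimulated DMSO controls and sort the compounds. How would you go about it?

Go ahead with that scaling. For each run, take 100 × (stimulated DMSO − stimulated inhibitor) / (stimulated DMSO − resting DMSO), using concentrations that fall within the ELISA standard curve. Average the four values for each compound and sort on those means.

Rankings of this sort run into trouble when surface CD63 is used as a substitute for secretion. That protein has additional routes to the membrane, so some signaling blocks leave about half of it on display even though enzyme output is shut off. Its resting level can fall too, which makes a common baseline misleading.

You measured the secreted enzyme itself, so CD63 traffic has no way to enter your numbers. Your unstimulated readings also agree, which means that subtracting a separate one for each drug would give the same answer.

In the figure, show all four runs as points, and describe compounds as tied if their separation is within the variation between runs. Mention viability in the legend, since readers will want to know that the enzyme did not leak from dying cells.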